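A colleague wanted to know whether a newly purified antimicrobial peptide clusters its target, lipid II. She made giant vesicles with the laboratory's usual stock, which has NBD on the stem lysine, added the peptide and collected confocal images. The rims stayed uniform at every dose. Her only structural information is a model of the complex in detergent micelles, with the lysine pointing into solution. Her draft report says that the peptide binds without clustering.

The conclusion is premature because the dye sits on a part of lipid II that the peptide may need. If a ligand engages the pentapeptide, a lysine label can hide clustering completely, probably by disturbing binding or later assembly. Her model cannot exclude this, since micelles can misrepresent the interface in a membrane.

The essential change is to label the distal end of the undecaprenyl tail, leaving the pyrophosphate, sugars and stem untouched.

1. Phosphorylate omega-azido undecaprenol, then convert it to azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc.
2. Combine 0.1 mM azido-lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave overnight in the dark at room temperature.
3. Purify on DEAE cellulose and quantify by phosphate assay.
4. Electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose. Add them to peptide in 300 mM glucose on BSA-coated slides. Excite at 488 nm and look for patches that untreated vesicles lack.
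5. Before accepting a negative, compare binding to labelled and native lipid II, remembering that intact binding does not guarantee intact assembly.
6. Confirm with native lipid II, using atomic force microscopy on supported bilayers at 1 mol%. Alternatively, measure solid-state NMR transfer between separately nitrogen-15- and carbon-13-labelled peptide, with 0.5 mol% lipid II to limit crowding. Include membranes without lipid II.
7. Before making physiological claims, repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, since pure DOPC can give behaviour unlike that in bacteria. Titrate to see whether assembly starts near the minimum inhibitory concentration.

The evidence on label position is qualitative and limited to one ligand, and a tail dye could disturb a tail-binding peptide, so the dye-free check matters. Patches alone would establish neither peptide oligomerisation nor a killing mechanism.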